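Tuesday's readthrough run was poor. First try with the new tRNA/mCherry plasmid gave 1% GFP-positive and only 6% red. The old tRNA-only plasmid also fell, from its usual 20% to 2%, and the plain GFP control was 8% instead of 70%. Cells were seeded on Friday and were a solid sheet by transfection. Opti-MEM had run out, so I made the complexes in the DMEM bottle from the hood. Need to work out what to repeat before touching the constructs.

This looks like a failed transfection, so I'll repeat it with the same constructs. Plain GFP fell about ninefold and the old tRNA plasmid tenfold, which leaves readthrough relative to the control almost unchanged.

The likeliest cause is the overgrown cells, since four days of growth to a solid sheet leaves few dividing. The DMEM is the other suspect. Serum-free DMEM is normally fine for making complexes, but the hood bottle may have had serum in it, so I need to check.

I'll passage a healthy culture, seed the day before to reach 70 to 80% confluence, and make complexes in Opti-MEM or unopened serum-free DMEM at the usual DNA and reagent amounts. The repeat needs plain GFP, reporter alone, and reporter with each tRNA plasmid at equal copy number, in duplicate with total DNA matched using promoterless filler, plus an mCherry-only well for compensation. One extra GFP well using the hood DMEM will show whether that bottle contributed. If GFP stays low everywhere, I'll try fresh reagent, then a new thaw and a mycoplasma test.

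Meanwhile, I can regate Tuesday's data. If the green cells are within the red population, 1% out of 6% is about 17%, which is encouraging, though rough. The new plasmid only gets judged once the GFP control is back near 70%. If it then gives far fewer green cells than the old one, I'll try co-transfecting the old plasmid with mCherry, since a strong Pol II cassette on the same plasmid can reduce Pol III tRNA output even when the red looks normal.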